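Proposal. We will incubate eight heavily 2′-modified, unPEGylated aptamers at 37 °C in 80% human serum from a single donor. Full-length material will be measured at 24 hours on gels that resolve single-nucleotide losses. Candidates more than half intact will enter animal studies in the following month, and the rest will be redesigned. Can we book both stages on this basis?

Review. Trimmed products might ordinarily be mistaken for intact aptamer, but your gels would separate them. My concern is that the whole schedule hangs on one source of a loosely defined material, whose peculiarities will be read as properties of your samples. Arteries can similarly seem insensitive to flow after rats are euthanised with one pentobarbital brand rather than another, possibly because of additives.

If your donor's nucleases are very active, you will redesign sound molecules. If they are sluggish, you may spend animals on weak ones.

Human sera can shift these half-lives more than tenfold, so schedule a calibration first. Rank at least three separate, non-heat-inactivated sera using pegaptanib's unPEGylated oligonucleotide, then run it beside the candidates in each, from 5 minutes to 24 hours. Book animals for those that match it in reactive serum and last long enough in ordinary sera.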